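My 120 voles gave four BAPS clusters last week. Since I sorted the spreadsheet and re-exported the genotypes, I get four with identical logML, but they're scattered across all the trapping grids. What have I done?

You have almost certainly put the labels out of step with the genotypes. An identical logML strongly suggests that BAPS found the same four groups, but your grid labels still follow the old row order.

The likeliest culprit is the population index file, which identifies each grid only by its starting row. Reusing it after sorting puts voles on the wrong grids. An old coordinate file or ID list used for plotting would do the same. Alternatively, you may have sorted only some columns, separating the labels from the genotypes within the spreadsheet.

To tell which, compare a few voles' IDs, grids and genotypes with last week's export or the original records. If they match, sort the whole table by grid and regenerate the genotype, name, index and any coordinate files together. If they don't, restore the earlier spreadsheet, or rebuild it from the allele calls and trapping records, joining by vole ID.

Then rerun and cross-tabulate old against new assignments by ID. Each old cluster should match exactly one new cluster, although the numbers may swap. Last week's results remain usable with last week's files, and adding an original row number column will make future whole-table sorts easy to undo.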